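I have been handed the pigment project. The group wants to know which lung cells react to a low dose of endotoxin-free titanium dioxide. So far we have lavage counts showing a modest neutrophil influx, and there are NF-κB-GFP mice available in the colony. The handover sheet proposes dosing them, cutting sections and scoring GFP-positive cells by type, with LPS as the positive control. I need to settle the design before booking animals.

First I must arrange to purify the candidate cells and let qPCR decide which ones respond. With a stimulus this mild, every cell could stain negative despite the inflammation. Good LPS staining would not reassure me, since it tests only strong activation. The evidence for this problem is narrow and comes from carbon, so I will stain a few lungs alongside to see whether it applies to our pigment.

Wild-type mice will do for the rest. I will find the peak in whole-lung RNA, then collect at least four independent preparations each for pigment, vehicle and LPS, adding macrophage samples at 3 and 6 hours. I need fibroblast-depleted, CD45-negative type II cells from dispase digests, plus lavage macrophages sorted free of neutrophils.

My panel will cover Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz, normalised to Actb and Hprt. Any population with several genes consistently above its own vehicle level counts, whatever its slides show. I should keep an open mind about macrophages, because their response depends on the material.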